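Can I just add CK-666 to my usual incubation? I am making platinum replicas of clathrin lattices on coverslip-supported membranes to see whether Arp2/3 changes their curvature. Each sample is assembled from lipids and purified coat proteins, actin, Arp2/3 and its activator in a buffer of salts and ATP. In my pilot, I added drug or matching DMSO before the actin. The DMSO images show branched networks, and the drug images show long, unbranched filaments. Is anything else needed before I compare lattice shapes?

You can go ahead with that comparison. Extra preparation matters when CK-666 is given to cells in 2–10% serum, where plenty of branched actin survives and the role of Arp2/3 can be underestimated. Those experiments call for lowering serum and including an equally starved vehicle group. Your reaction contains purified components in buffer, so there is no serum to lower, and your images already show that branching is suppressed. Keep your incubation, count flat, domed and spherical lattices, and compare drug with DMSO across independent preparations.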